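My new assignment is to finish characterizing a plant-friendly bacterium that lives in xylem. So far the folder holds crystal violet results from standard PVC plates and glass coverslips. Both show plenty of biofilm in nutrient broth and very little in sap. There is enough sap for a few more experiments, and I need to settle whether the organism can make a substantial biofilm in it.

I should repeat the sap assay on glass coated with carboxymethyl cellulose–dopamine before calling this organism a poor biofilm former. Blaming scarce nutrients is tempting, but neither surface used so far resembles a vessel wall. Cells that grow adequately and fail to stick would give the same faint stain.

To each mL of aqueous conjugate at 20 mg/mL, I'll add 20 µL of 1 M NaOH. That will sit on the glass overnight at 37°C, followed by three rinses. Calcofluor White fluorescence will tell me whether the layer took.

I'll test coatings of 0, 5, 10 and 20 mg/mL in sap and broth, tracking growth throughout. Every combination needs a bacteria-free twin, because the negatively charged polymer may capture the dye. After 25 minutes in 1% crystal violet and three washes, I'll divide stained area by total area across ten fields, then repeat with fresh cultures.

Several times more coverage is plausible, but the evidence is slim and coated PVC is untested. Even a clear improvement could come from wettability or dopamine, so I won't claim that it proves cellulose recognition.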